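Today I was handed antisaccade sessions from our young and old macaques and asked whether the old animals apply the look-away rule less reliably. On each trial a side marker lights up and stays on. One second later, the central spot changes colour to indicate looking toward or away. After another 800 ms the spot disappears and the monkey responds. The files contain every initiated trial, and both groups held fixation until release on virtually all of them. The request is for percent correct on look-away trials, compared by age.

My first question is whether an average would hide anything. It does when saccades start shortly after a stimulus appears. In gap tasks, movements launched about 100 ms after the cue tend to be dragged toward it, while later ones mostly follow the rule. Overall accuracy then combines that pull, lapses and each animal's timing. For such data I would keep the fast responses, plot accuracy against cue-to-saccade time and read lapses from the plateau alone.

Here, though, the marker has been visible for 1,800 ms at release, and the rule for 800 ms. Recovery from capture ordinarily takes a few hundred milliseconds at most. The monkeys also hold fixation, so I have no pile of early glances hidden among aborted trials. These responses are already on the plateau, and percent correct measures the reliability I was asked about.

I will do the ordinary analysis.

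1. I will remove trials with lost tracking by the same criterion in both groups, and report those counts alongside the rare fixation breaks.
2. I will score the first saccade as correct within 45° of the goal and as an error within 45° of the marker, listing other directions separately.
3. I will calculate correct / (correct + errors) for each monkey's look-away trials.
4. I will compare ages with the monkey as the unit, giving the difference, its confidence interval and every animal's value.
5. I will look across sessions to make sure performance was stable, since unequal practice could resemble an age effect.

Labs do not agree fully on error timing, so I will take a quick look at whether accuracy is similar in the faster and slower halves of the responses. I see no reason to redesign the task or fit a recovery curve. My report will give percent correct by age and describe it as reliability in applying the rule.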